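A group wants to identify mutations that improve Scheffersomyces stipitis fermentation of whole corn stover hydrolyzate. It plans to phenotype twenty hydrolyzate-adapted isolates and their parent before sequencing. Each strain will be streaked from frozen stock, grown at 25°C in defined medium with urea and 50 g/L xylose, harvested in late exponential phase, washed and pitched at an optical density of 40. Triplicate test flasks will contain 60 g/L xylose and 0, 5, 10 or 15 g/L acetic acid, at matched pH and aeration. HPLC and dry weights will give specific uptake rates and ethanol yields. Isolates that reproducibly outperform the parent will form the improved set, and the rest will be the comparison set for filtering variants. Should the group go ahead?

An optical density of 40 corresponds to very roughly 10 g/L of dry cells. At a few tenths of a gram of xylose per gram per hour, that biomass could finish 60 g/L in about a day with little growth. The flasks will therefore mainly measure how well a dense, xylose-induced population keeps fermenting in acetic acid.

They should measure that well. The highest acid dose is 250 mM, of which about 15 to 90 mM is undissociated between pH 6 and 5, so the series should be challenging and span typical hydrolyzate levels. Oxygen will be limiting, but matched aeration and inocula make the comparison reasonably fair, while dry weights correct for differences in light scattering. Growth from frozen stock in defined medium allows enough generations to erase temporary acclimation.

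The larger risk lies in calling the remaining isolates unimproved. Whole hydrolyzate also contains furans, phenolics and usually tens of grams of glucose per litre, well above the few grams that repress xylose use. Cells must then switch sugars after perhaps 20 to 30 g/L of ethanol has accumulated, enough to hinder that switch in this yeast. An isolate that detoxifies aldehydes faster, grows better under inhibition or changes sugars more readily could look just like the parent in these flasks. Since all twenty were adapted to hydrolyzate, such isolates could well be common, and even one in the comparison set could cause a shared beneficial mutation to be filtered out.

The group should change the classifying test before going ahead. All twenty-one strains should be fermented in triplicate in one batch of whole hydrolyzate, at the intended process pH and inoculum, and assigned to sets by ethanol productivity and yield. That takes 63 flasks against the planned 252, and the acetate series can be reserved for explaining the winners.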